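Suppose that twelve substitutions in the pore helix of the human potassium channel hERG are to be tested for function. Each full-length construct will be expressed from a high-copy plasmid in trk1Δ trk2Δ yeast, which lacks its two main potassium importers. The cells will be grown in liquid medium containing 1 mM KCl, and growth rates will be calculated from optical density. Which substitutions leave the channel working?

The selective concentration must be established first. Unmutated hERG supports this yeast at 5 and 10 mM KCl but not below 2 mM, so at 1 mM harmless and damaging substitutions look alike. The evidence comes from one strain, and results differ between laboratories, so measure the range in your own strain and medium.

Pregrow hERG and empty-vector cells with 100 mM KCl and wash them thoroughly in pure water. Inoculate replicates at OD450 0.05 into inducing medium, pH 6.0, across a series from 0 to 100 mM that includes 1, 2, 5, 10 and 15 mM. Follow them at room temperature for four to five days. Similar rates at 100 mM show only that both cultures are healthy.

Choose the concentration with the largest reproducible rate difference at which empty vector stays flat. Because growth alone does not prove conduction, confirm that a nonconducting mutant with comparable expression and surface delivery fails there. Then score the twelve substitutions against all three controls. If the controls never separate, check expression and use another functional assay.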